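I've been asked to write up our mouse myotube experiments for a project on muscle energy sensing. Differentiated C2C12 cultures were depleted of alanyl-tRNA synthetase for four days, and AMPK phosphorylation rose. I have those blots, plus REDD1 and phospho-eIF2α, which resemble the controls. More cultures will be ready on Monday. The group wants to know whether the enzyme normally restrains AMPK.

I was about to type that translation was preserved, but nothing here measures it. In human cells these markers can look ordinary with well over half of synthesis gone. That evidence is slim and gives me no estimate for muscle, so I need my own.

On day four of the next knockdown, I'll label for two hours with [³⁵S]methionine/cysteine, keeping nutrients and serum present. Blanks get 100 µM cycloheximide half an hour earlier. From acid-precipitable counts per unit protein, I want (knockdown − blank)/(non-targeting − blank).

If that is low, I need myotubes slowed just as much for just as long. That means a cycloheximide series around the measured deficit, fed fresh daily for four days, and a lactimidomycin series to confirm. I'll record phospho-AMPK, total AMPK and the ratio. A similar rise would mean reduced translation could be enough. No rise would leave me with either a selectively lost regulator or a role outside translation.

For now, my draft will say that the two markers were unchanged and synthesis was not measured, with no reassurance attached.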